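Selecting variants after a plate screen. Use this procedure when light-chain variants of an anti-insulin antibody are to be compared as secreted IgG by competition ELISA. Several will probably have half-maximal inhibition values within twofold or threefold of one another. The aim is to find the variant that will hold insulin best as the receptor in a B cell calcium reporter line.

Soluble antibodies and their membrane versions can rank differently. For one VH125 pair on immature B cells, the clone about twofold weaker by surface plasmon resonance holds insulin around ten times longer. ELISA also measures IgG away from the cell, so check close calls.

1. Shortlist variants within severalfold of the best, so that a small gap does not eliminate a good receptor.

2. Express them and a nonbinder in the reporter line. Match receptor levels by Fab staining, which controls for expression without crosslinking.

3. Titrate monobiotinylated insulin on ice. Divide specific signal by its maximum to put all variants on one occupancy scale.

4. Chase bound label with excess unlabeled insulin and fit an exponential with a baseline. The half-life, 0.693/koff, measures holding directly.

5. Cross-check calcium flux by loading 6 nM biotin-insulin and adding avidin, a response that probably reflects retention. Do not rank with micromolar soluble insulin, which can favor the faster-dissociating clone.

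6. Bank the variant with the best occupancy and half-life on cells.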